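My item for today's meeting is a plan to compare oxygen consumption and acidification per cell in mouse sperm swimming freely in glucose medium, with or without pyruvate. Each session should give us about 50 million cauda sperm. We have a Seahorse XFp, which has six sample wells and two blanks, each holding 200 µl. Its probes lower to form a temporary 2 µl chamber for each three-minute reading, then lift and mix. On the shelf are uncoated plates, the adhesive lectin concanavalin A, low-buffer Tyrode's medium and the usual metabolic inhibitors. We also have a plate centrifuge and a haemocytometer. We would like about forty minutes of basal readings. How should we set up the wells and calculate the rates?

We could coat with concanavalin A, spin the sperm down and divide by the number loaded, as one usually would for suspended cells. But you want free swimming, and tethering changes the load on the flagellum, a major ATP consumer. So let's see whether uncoated wells can work.

Does the instrument need attached cells? It only needs cells consuming oxygen and releasing acid inside the temporary chamber. An even suspension puts 2 µl out of 200 there, or one percent of the sperm. With a conventional loading of a million, we would measure just ten thousand and probably see almost nothing. Dividing by the whole million would also understate the rate a hundredfold.

Can we afford to compensate? Seven million in each of six wells uses 42 million, within your yield. That is 35 million per ml, or 70,000 per chamber. If I assume a few hundred picomoles of oxygen per minute per million sperm, we get roughly 10 to 30 picomoles per minute, which is modest but measurable. Swimming across the chamber edge should roughly balance, and mixing renews the sample between readings.

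The weaker assumption is uniformity, because mouse sperm settle, clump and gather at surfaces. A suspension this dense could also acidify or fail to reoxygenate over forty minutes. I'd spend the first session comparing full and half density, looking for proportional, steady rates and acceptable starting oxygen and pH each cycle. That would expose crowding or progressive settling, though not a constant surface bias, so I trust the pyruvate comparison more than the absolute values.

Let's use uncoated, unspun wells with seven million counted sperm in 200 µl of low-buffer glucose Tyrode's, three with pyruvate and three without, at matched pH, plus two cell-free blanks. Mix before each reading across the forty minutes. Then divide each blank-corrected oxygen and acidification rate by the concentration times 2 µl, which here means 70,000 cells.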